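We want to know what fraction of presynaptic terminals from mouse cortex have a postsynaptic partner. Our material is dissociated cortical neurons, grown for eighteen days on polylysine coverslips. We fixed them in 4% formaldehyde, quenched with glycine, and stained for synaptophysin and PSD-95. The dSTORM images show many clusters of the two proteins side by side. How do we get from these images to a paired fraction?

Start from how two clusters come to be neighbors. They may belong to one synapse, lie close by chance, or have been brought together during preparation.

The third route requires particles that move and collide. It matters for suspended synaptosomes, which aggregate when pelleted and clump further in formaldehyde, and which are therefore better fixed with the amine crosslinker EGS. These neurons, however, grew attached to coverslips. Their terminals were anchored before the fixative arrived, so that route drops out. Formaldehyde was appropriate, and the images can be analyzed as usual.

That leaves synapses and chance. Choose a distance cutoff, count the N synaptophysin clusters, and find the number M with PSD-95 within that distance. The observed fraction is p = M/N. Estimate the chance fraction c by shifting one channel along the dendrites and recounting.

If a fraction f is truly paired, the remainder can still score by accident, so p = f + (1 − f)c. Rearranging gives the approximate answer, f = (p − c)/(1 − c). Report it for each independent culture.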